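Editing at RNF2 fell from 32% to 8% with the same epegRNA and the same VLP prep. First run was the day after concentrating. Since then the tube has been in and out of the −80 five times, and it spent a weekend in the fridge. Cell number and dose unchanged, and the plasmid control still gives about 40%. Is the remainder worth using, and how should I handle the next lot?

I'd retire the remainder from any experiment that matters and make a fresh lot. Five thaws and a weekend in the fridge readily explain a fourfold drop, because freezing and thawing damages the envelope and the cargo can lose activity in storage. Your steady plasmid control suggests the cells and assay are fine, and the original 32% shows that your production method works.

The leftovers will do for practice, or for isolating a clone if you can tolerate extra screening. In that case, use them all at the next thaw at three to four times the dose, watching for toxicity. You may not get back to 32%, and I wouldn't reconcentrate them or pool them with new material.

For the next lot, resuspend gently in cold PBS with 10% sucrose, avoiding foam and vortexing. Divide it that day into low-binding tubes holding one experiment's worth each, preferably at least 10 to 20 µl. Snap-freeze and store them towards the back of the −80. Thaw each once, keep it on ice, and add it to cells promptly. Anything you'll use within a day or so can stay at 4°C instead.

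Set your working dose from a thawed aliquot, so that the loss from one freeze is already included. A series of 1, 3, 10 and 30 µl on a fixed cell number, read at 72 hours, should find the useful range. Run the same series with unfrozen material once to see what freezing costs. If you lose more than about half the potency, check the buffer and schedule demanding experiments around fresh preps.

Keep several RNF2 aliquots as a reference and include one in later runs at a dose below saturation, where a loss of potency will show. If a new lot gives only 8% even when fresh, look at producer cell health, transfection efficiency and pellet recovery before changing the storage again.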